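Established stocks carry defects and extra functions that end up being blamed on the experiment. Two things I have been reading make the point.

A cricket colony regarded as normal can lack much of the clock gene period. Affected controls resemble deliberate knockouts, making the editing seem less effective. Carriers even give normal sequence, because only their intact copy amplifies.

E. coli K-12 has the opposite trouble. It looks like an empty host for attaching foreign sugars to proteins, but remnants of its own surface-sugar pathway interfere, possibly by competing for precursors. One stock has less than its users suppose, and the other has more.

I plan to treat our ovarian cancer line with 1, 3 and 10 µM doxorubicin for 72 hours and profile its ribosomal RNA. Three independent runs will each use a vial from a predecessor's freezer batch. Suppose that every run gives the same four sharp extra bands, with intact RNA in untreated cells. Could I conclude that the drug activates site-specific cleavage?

My three runs would really sample one inherited background, and anything it carries would repeat as reliably as a drug effect. Mycoplasma could be my counterpart to the leftover sugar genes. Intact controls would reassure me as falsely as the carriers' normal sequence, because infected cells can look fine until treated. Infection can then give discrete bands where clean cells typically give a smear, so I would be overstating the specificity of the cells' own response.

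I could report only sharp bands, possibly due to contamination. Before suggesting a mechanism, I must test the cultures I used for Mycoplasma by PCR. No breeding or gene deletion is needed if they are positive: I will repeat with clean cells, or cure and retest these. A change to diffuse fragments would implicate infection, and I would measure that smear as the drug response. Since apoptosis can also give discrete fragments, I will pursue specific cleavage if the four bands persist in clean cells.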